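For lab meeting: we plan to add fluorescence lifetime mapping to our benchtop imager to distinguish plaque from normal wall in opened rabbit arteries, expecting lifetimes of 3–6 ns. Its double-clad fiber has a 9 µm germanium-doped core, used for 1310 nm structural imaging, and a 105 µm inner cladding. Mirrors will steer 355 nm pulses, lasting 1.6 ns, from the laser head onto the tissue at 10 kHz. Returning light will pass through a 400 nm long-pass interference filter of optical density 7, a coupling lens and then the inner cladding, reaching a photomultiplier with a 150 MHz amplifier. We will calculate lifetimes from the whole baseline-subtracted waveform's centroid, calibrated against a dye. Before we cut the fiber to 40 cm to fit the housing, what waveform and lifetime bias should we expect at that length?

Shortening the fiber could matter if it removes a delay that separates tissue fluorescence from an artifact, because a whole-waveform centroid counts everything recorded.

Germanium-doped silica fluoresces under 355 nm light, making the core the first suspect. Here, however, excitation travels by mirrors, and returning ultraviolet meets the optical density 7 filter before entering the fiber. Fiber fluorescence and laser leakage should therefore be negligible.

End-face reflections could add an echo. With a refractive index near 1.5, its delay is 2 × 0.40 m × 1.5 / (0.30 m/ns) = 4 ns, within the decay. But two 4% reflections give a relative amplitude of 0.04 × 0.04 = 0.0016, shifting the centroid by only about 0.0016 × 4 ns = 0.006 ns. The dye shares this shift, along with the transit delay and slight modal dispersion.

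The amplifier's rise time, roughly 0.35 / 150 MHz = 2.3 ns, and the 1.6 ns pulse will visibly broaden the signal. However, centroids add under linear convolution, so calibration removes their contribution provided the full tail is captured.

Electrical pickup from laser firing is harder to exclude. A short fiber may place the detector near the laser head, and optical filtering cannot stop interference. Any pickup surviving baseline subtraction could bias dim tissue differently from bright dye, although nothing stated establishes that it occurs.

Cutting to 40 cm is reasonable. Expect a single pulse rising over roughly 2–3 ns, followed by a 3–6 ns decay, with essentially no length-dependent lifetime bias after calibration. Confidence is high for the optics and somewhat lower for the untested electronics. Before cutting, record a trace with the laser firing, collection blocked and the detector in its intended position, and subtract any repeatable pickup. After cutting, calibrate the dye at the detector gain used for tissue.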